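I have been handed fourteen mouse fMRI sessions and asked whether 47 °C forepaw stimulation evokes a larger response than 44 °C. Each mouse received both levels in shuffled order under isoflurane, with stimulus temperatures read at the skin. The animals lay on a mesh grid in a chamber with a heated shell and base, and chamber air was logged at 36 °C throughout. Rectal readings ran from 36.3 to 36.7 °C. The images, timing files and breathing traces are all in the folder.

Before modeling heat responses, I want to know whether the paw was the only hot skin. That becomes doubtful when a mouse in a cool bore is warmed solely by the surface under it. A small contact patch must then make up the entire heat deficit, and it can reach the mid-forties while rectal temperature looks perfect.

These mice were on mesh in 36 °C air. They had very little deficit to make up and were not lying against a heater, so nothing would drive the belly far above core. I can accept the temperature logs as they stand and do the ordinary paired analysis.

1. I will inspect the images and breathing traces, applying exclusion rules set before I look at any activation.
2. I will correct motion, register each session to a mouse template and smooth all of them identically.
3. For each animal, I will fit a general linear model with separate regressors for 44 and 47 °C, using a hemodynamic response suited to mice and including drift and motion terms.
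4. I will extract percent signal change from atlas-defined regions, with contralateral forelimb cortex as the primary outcome and thalamus as secondary.
5. I will subtract the 44 °C response from the 47 °C response within each mouse, then report the mean difference, its confidence interval and a paired test. The mouse is the unit of analysis, and any voxelwise maps will be corrected for multiple comparisons.
6. I will plot the individual time courses to see whether one animal or stimulus-locked movement drives the result.

The methods paragraph will give the chamber design, air temperature and rectal range. The warming calls for no extra experiment or caveat, so I can start preprocessing today.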